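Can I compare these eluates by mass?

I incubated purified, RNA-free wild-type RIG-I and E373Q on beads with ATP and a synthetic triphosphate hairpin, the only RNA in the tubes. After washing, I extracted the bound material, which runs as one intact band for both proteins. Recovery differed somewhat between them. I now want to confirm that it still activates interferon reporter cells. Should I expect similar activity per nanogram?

Transfect equal masses of the two eluates, and expect similar activity per nanogram. Run a dilution series of the starting hairpin beside them, choose a dose below saturation, and subtract the signal from a beads-only extraction. Read each sample's equivalent hairpin mass from the curve, then divide by the mass transfected. A value near one means that the RNA kept its potency.

You would need a different expectation if you had pulled E373Q out of infected cells. There, its failure to hydrolyze ATP appears to leave it stuck on plentiful host RNA, particularly ribosomal duplexes, at the expense of viral ligands. The recovered RNA can then be essentially inactive despite a generous yield, a much greater loss than dilution predicts.

Your tubes contained a single RNA species, so nothing could take the hairpin's place. Whichever protein held it, you extracted the same molecule. Report the recovery difference as RNA per recovered protein and carry on with your comparison. Just keep the conclusion to this defined mixture, since it does not establish what either protein captures in cells.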